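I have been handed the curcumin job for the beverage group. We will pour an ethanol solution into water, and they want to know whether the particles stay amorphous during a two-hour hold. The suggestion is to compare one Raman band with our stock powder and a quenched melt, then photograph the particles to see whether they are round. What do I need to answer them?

I need evidence about order. Dried (S)-ibuprofen precipitate is crystalline yet shares its melt's marker band, and round, wet particles of that drug can contain crystals. Curcumin could fool me similarly, and my stock powder represents just one form. I will take wet samples immediately and at two hours, compare entire spectra with the melt, including the C–H region, and rotate the same particles between crossed polarizers. Birefringence or extra or sharper peaks will send me to powder diffraction. I will write "amorphous" only for samples that match throughout and show no order.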